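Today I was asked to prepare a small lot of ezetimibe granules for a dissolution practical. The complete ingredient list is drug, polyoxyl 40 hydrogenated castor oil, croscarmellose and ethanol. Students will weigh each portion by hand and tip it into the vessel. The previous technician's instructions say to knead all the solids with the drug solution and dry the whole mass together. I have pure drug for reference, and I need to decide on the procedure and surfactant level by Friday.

The main thing is to knead the solution evenly through all the carrier, just as the instructions say. I paused at drying everything together because that can change release when microcrystalline cellulose is among the solids. It can be slower or faster than a dry blend, with mixed results across labs. For such a formula I would add that cellulose after drying and check against both a dry blend and a matching batch dried with it.

This ingredient list contains no microcrystalline cellulose. Croscarmellose is a cellulose derivative, but it is the swelling carrier on which I want the drug to land. Hand-weighed portions need no filler for flow, either. I have nothing to hold back, so I will follow the usual procedure.

1. I will dissolve the drug and surfactant in as little ethanol as possible, making small portions with 0.25, 0.5 and 0.75 parts surfactant per part of drug.
2. I will knead each solution with about 2.5 parts croscarmellose, scraping the mortar until no dry pockets remain.
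3. I will dry each mass at 40 °C for a day in an oven suitable for solvents.
4. I will collect the 0.3–0.85 mm sieve fraction so that granule size does not confuse the surfactant comparison.
5. I will assay the granules so that every vessel receives the same dose.
6. I will run each portion and the pure drug in triplicate, with paddles at 50 rpm in pH 4.5 buffer containing 0.45% sodium lauryl sulfate, filtering samples promptly.
7. I will choose the lowest surfactant level that gives fast, repeatable release at ten minutes, since equilibrium solubility would not tell me the rate.

Then I can make the class lot in a single mortar and leave the technician's instructions as they are.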